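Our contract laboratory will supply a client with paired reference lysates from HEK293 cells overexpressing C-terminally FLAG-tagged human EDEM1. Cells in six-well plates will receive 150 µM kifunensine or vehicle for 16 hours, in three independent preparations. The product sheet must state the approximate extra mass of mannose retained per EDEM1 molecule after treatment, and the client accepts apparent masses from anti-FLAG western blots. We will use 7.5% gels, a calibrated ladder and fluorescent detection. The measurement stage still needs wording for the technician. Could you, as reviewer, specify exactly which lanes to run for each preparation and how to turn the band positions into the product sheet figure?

Start with the size of the effect. Kifunensine stops mannose being trimmed from N-linked glycans, and each retained residue adds 162 Da. With about five glycans each keeping one to four extra residues, we expect roughly 1 to 3 kDa on a protein near 80 kDa. A long 7.5% gel can show this, but a slight curve across the gel can imitate it, so the samples belong in neighbouring, alternating lanes.

Next, follow both sets of cells through their 16 hours. They share a construct, and the C-terminal tag adds the same mass to each. However, kifunensine also slows glycoprotein disposal, so it could change which forms of EDEM1 accumulate. Forms that differ in signal peptide cleavage could be separated by as much as the mannose shift itself. Untouched lysates cannot distinguish these causes. Removing the N-glycans from both with PNGase F helps, because any gap that survives cannot be N-linked mannose.

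Treated cells may also contain more EDEM1, and a heavy band is hard to locate, but loading for similar signal settles that. A whole extra glycan would add about 2 kDa and disappear on digestion, so where a doublet appears, compare corresponding bands.

Finally, both samples share one fault: glycoproteins migrate differently from ladder proteins. Repeats will not reveal that bias, but the client accepts apparent masses, so it requires no further work.

For each preparation, run ladder, vehicle, treated, vehicle, treated, vehicle plus PNGase F, treated plus PNGase F, ladder, at similar FLAG signals. Convert band centres using log ladder mass against migration. Subtract the digested treated-minus-vehicle difference from the average undigested difference. Report the three preparations' mean and standard deviation as "apparent extra N-glycan mass per EDEM1, attributed to retained mannose". I would trust it to about one kilodalton.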